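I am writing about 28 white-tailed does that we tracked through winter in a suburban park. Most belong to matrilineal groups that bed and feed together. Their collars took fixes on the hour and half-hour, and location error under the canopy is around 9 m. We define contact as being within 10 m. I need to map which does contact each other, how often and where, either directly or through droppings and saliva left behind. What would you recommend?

Your location error is almost as large as your contact distance, and many of these does are constant companions. You will need interpolation to see short meetings between groups, but fitting does individually can shift two bedded relatives just beyond 10 m. Relatives have many recorded contacts at stake and strangers have few, so you could finish with more links and less contact overall.

Start by fitting a continuous-time movement model per doe and predicting her location each minute on a common clock. Measure how far the predictions sit from her fixes. A few metres is enough to matter.

Next, multiply a distance term, one within 10 m and zero outside, by a time term. For direct contact, admit simultaneous positions only. For droppings and saliva, use exp(−lag/T), setting T to the average time the material persists. Keep A after B distinct from B after A.

Merge the results into 30-minute intervals so that both versions offer equal opportunities for contact. Do not assume that counting any close minute preserves what the collars saw. A doe misplaced at one minute is probably misplaced at the next.

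Now make the essential check. Subtract the raw daily rate from the predicted one for every pair, and count appearances, disappearances, increases and decreases, within matrilines and between them. Plot predicted separations at the times of recorded contacts. A cluster just above 10 m would point to smoothing.

Map the rare meetings from the fitted tracks, and show raw rates as well wherever relatives lose contacts. You could model relatives jointly, although that remedy remains unvalidated.

Lastly, vary the model and try cutoffs of 5 and 15 m. Success with independently wandering animals says little about cohesive families, so thin simulated family tracks to your schedule and count the contacts missed or invented.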